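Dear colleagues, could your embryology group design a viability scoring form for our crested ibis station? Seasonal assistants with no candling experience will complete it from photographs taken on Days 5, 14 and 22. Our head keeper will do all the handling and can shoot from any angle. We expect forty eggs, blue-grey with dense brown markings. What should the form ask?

Damage by inexperienced hands is no concern, since only your head keeper will touch the eggs.

The real constraint is that your readers must judge an interior through a marked exterior, at second hand. Small features are generally the first to vanish under those conditions, whereas broad contrasts persist. A form borrowed from poultry work would ask for vessels and blood rings, which your shells and photographs would probably obscure. It would steer the assistants toward writing off living embryos.

Which broad feature tracks life has to be learned from the species, and in ibis the limited evidence favours the rim of the air cell. Make the first question, "At the blunt end, how does the bright space meet the darker contents?" Offer three answers: sharp and smooth for alive, blurred or vague for not alive, and unreadable. Print underneath that missing vessels are not evidence of death.

Use that question on Days 14 and 22. Day 5 is too early for it, but a distinctly edged shadow then helps to tell a fertile egg from an infertile one, whose rim will also be indistinct later. Attach examples for each age, and pilot the form blind on other pictures of known status. Its last line should send any egg with a blurred rim back to the head keeper for candling before disposal.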